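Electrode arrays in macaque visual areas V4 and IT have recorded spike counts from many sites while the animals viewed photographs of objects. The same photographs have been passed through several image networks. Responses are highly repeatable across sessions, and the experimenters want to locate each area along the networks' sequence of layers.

Repeatable spike counts constrain only noise. Suppose a layer contains neurally shared features S and extra features E. Regression can give E zero weight. Representational similarity analysis leaves units unweighted, so its dissimilarities reflect both S and E. A layer rich in both can therefore win under regression and lose under similarity, in every session.

Hence assign layers both ways. Correlate relative depths between metrics across network-area pairs, and compare that with each metric's agreement across independent recordings. A large shortfall indicates metric dependence. Claim only what both support, perhaps just the areas' order.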